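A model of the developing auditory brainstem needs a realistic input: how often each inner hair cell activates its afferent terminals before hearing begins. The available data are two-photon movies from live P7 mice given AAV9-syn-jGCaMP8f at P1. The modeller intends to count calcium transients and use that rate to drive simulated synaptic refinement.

A terminal supplying N photons per frame has shot noise √N, so a transient's signal-to-noise ratio is at best about (ΔF/F0) × √N. Weak expression lowers N, pushing small events below threshold. Since counted rate equals true rate times detection probability, dim terminals seem quiet.

Therefore, take the input from Snap25-GCaMP6s mice, merging each hair cell's terminal peaks within one second and dividing by recording time. This viral labelling may give tenfold fewer events. Expression is the likely but unproven cause, so plot rate against brightness. Model transients as activity episodes, since they are not single spikes.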